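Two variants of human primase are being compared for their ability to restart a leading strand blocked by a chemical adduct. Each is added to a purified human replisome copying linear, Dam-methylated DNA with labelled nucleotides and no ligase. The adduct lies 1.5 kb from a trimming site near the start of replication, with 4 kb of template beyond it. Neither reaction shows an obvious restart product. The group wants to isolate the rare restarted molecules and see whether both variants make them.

Most people would first cut just past the adduct and count the survivors, reasoning that a single-stranded gap blocks cleavage. But that signal is a sum:

Surviving label = gapped restart daughters + uncut lagging-strand daughters.

The second term can be substantial at 20 nucleotides, so apparent differences between primases might merely reflect contamination. Testing for duplex DNA downstream cannot separate the terms, since both contain it.

Distance can separate them. Additional cuts reaching about 85 nucleotides can nearly eliminate the second term while sparing longer restart gaps. Therefore, engineer three different sites near 20, 50 and 85, and digest purified full-length DNA with DpnI and successively more of the enzymes.

Strand composition then shows what remains. Native followed by denaturing electrophoresis resolves restart daughters into strands of 1.5 kb and 4 kb minus the gap, while contaminants yield Okazaki fragments. Stop widening once those fragments disappear, provided both long strands remain and require damage and replisome activation.

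These distances come from qualitative yeast evidence, so calibrate each variant. One that primes closer could wrongly appear inactive.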